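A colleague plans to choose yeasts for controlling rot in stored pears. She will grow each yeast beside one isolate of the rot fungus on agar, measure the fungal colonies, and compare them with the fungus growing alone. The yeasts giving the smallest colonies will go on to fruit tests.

I would also check recovery. With the ash dieback fungus, moderate inhibition doesn't predict regrowth, and I suspect pear rot could behave similarly. Add a second pathogen strain, since recovery can differ between strains, and a non-antagonistic yeast as the inhibition baseline. After measuring, move equal plugs of pathogen from every plate to fresh agar, and score regrowth as a percentage of the untreated control. Carried-over yeast might fake a kill, so confirm zeros with washed, yeast-free mycelium. If killing follows inhibition, or everything recovers normally, rank on inhibition. Otherwise, take both killers and reversible inhibitors to fruit.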